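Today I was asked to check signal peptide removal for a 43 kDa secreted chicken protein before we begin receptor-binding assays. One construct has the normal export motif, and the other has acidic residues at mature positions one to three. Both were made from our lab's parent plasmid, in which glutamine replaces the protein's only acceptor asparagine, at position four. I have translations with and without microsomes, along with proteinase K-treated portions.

I'll compare each construct's protease-protected band with its own precursor made without membranes. Protection identifies the chains that entered the microsomes, and cleavage should lower their mass by about 0.11 kDa per signal residue. Using each construct's own precursor also allows for an effect of charge on mobility.

Would the acidic change complicate this? It can when a working sequon closely follows the cleavage site. Wild type can then be glycosylated despite receptor binding beside the site, while a properly cleaved acidic mutant misses its glycan and runs 2–3 kDa lower. That varies among mutants and labs, so it needs checking with matched standards and Endo H whenever the acceptor is present.

Our parent plasmid has no acceptor. Neither product can receive an N-glycan, so neither has one to lose, and extra glycosylation controls would tell me nothing.

I'll run the existing samples on a long gel and score cleavage as usual. If both are protected and cleaved, we can proceed with the binding comparison.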